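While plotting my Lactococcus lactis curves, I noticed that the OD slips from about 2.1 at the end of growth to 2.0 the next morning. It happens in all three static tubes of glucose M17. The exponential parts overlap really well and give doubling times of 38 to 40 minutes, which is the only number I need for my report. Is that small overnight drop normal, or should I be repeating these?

That drop is normal, and you don't need to repeat anything. A fall from 2.1 to 2.0 is only about 5%, and it happens well after the part of the curve that determines your doubling time.

L. lactis acidifies glucose M17 and often loses a little turbidity in stationary phase through mild autolysis and changes in cell size. Cells also settle in static tubes, so slightly incomplete resuspension can produce the same effect. If you read the samples undiluted, an OD of 2 is beyond the linear range of most spectrophotometers anyway.

Doubling times of 38 to 40 minutes are sensible for this medium, and your replicates agree well. Report the mean and standard deviation of the three, along with the temperature and the OD range you fitted.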